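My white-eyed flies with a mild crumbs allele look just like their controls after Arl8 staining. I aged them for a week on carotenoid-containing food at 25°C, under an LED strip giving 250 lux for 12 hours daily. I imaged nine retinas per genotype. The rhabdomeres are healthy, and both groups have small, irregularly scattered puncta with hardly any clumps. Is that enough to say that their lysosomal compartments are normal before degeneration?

**Best answer:** Not yet, because your LED strip may be too faint to bring out the defect. Your controls offer the clue. With adequate daylight intensity, their puncta should run in rows beside the rhabdomere bases.

Keep your food, temperature and timer, but add lamps until the vials receive 2,100–2,500 lux. Expose new adults for five days and dissect both groups midway through the light period. Make sure nights stay dark, or controls may develop clumps that hide the difference. This allele stays structurally sound for ten days on that cycle, although you cannot assume the same of other mutants.

Once the control rows appear and phalloidin shows healthy mutant rhabdomeres, compare punctum size and brightness. Normalize to controls from the same run and count each retina once. Expect both measures to be higher in mutants, with no such increase in siblings left in darkness.

That 250 lux is insufficient is an inference, since the threshold has not been established. Leaving a few vials under your present strip will let you check.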